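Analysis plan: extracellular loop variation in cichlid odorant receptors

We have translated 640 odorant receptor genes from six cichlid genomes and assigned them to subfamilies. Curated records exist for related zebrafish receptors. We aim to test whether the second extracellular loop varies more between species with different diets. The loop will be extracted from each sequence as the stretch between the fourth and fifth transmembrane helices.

One missed upstream helix would select the wrong loop. We will therefore score several topology predictors on well-characterized relatives from each large subfamily, using our own pipeline. General accuracy, profile use and a familiar fold offer little assurance, since one weakness repeats across relatives and can spoil half the counts. Rankings differ between labs, so this check will show whether our receptors are affected. Loop boundaries will come from an accuracy-weighted consensus constrained by experimental homolog topology, and we will inspect every count other than seven before extraction.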